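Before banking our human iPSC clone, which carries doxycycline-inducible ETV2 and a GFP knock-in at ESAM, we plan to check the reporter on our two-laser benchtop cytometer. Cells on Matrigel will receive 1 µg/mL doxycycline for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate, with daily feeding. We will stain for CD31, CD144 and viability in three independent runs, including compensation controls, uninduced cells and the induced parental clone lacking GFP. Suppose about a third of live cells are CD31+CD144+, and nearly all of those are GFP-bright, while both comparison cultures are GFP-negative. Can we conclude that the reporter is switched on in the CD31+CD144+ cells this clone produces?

The claim concerns only whether the CD31+CD144+ cells from this clone express the reporter, so the relevant alternatives are those that could make such cells look green without it.

Differentiation changes cell size and autofluorescence, and doxycycline is itself weakly fluorescent. The induced parental clone undergoes the same treatment and remains GFP-negative, which disposes of both. Spillover from the antibody dyes is possible on a two-laser instrument, but four colours are readily separated, compensation controls are included, and the stained parental cells would show the same artefact. Dead cells are excluded by the viability stain, while the negative uninduced culture rules out constitutive GFP expression.

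Doublets could pair a green cell with a marker-positive one, but they usually make up a few percent of events in a dissociated sample. They cannot plausibly account for nearly all of a population comprising a third of the live cells. Even 10,000 live events would put over 3,000 in that gate, making counting error less than a percentage point, and three independent runs cover variation between inductions.

Timing raises no difficulty either. GFP matures within hours at most, well inside a three-day induction. Its persistence for a day or more could obscure a recent shutdown of transcription, but the protein must still have been made after induction. The incomplete conversion bears on differentiation efficiency and leaves the result within the gate intact. Likewise, ETV2 might activate ESAM directly, or some marker-negative cells might be green, but the claim requires neither mature endothelial identity nor exclusive expression.

There is little risk of an artefact explaining this result. It supports the conclusion that the reporter is switched on in nearly all CD31+CD144+ cells the clone produces under these conditions, and banking can proceed as planned.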